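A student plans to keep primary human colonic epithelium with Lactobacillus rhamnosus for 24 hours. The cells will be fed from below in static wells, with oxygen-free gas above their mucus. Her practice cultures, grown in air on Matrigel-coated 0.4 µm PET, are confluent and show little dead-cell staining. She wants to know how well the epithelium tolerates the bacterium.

**Question 1. Which support should she use, and why?**

She should use 8 µm PET with an anchored, dried collagen I film under the Matrigel. Her present cultures may lose most of their cells during anaerobic coculture, however healthy they look in air. Large pores alone prevent confluence. The roughly 5 µm film may soften the surface and distribute nutrients, but that is unproven.

**Question 2. How does she prepare the cultures?**

1. Plasma-treat 8 µm PET (100,000 pores/cm²) for 5 minutes.
2. Apply 5% aqueous 3-aminopropyltriethoxysilane for an hour, wash, treat with 1% glutaraldehyde for 30 minutes, and air-dry.
3. Mix 1 mg/mL rat-tail collagen I in PBS with 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH matching the stock's acetic acid.
4. With the membrane on silicone, gel 200 µL in a 12 mm diameter mold at 37 °C for 30 minutes.
5. Unmold, dry for at least 5 hours at 40 °C, and give three water rinses.
6. Mount on an oxygen-impermeable insert using medical double-sided tape. Disinfect with 70% ethanol, dry, and rinse in PBS.
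7. Add 500 µL of 1% Matrigel for at least 30 minutes at 37 °C.
8. Grow cells for six days submerged and four air-exposed. Whenever the top is drained, supply 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium at 20 ng/mL Wnt-3a.
9. Plug the top inside an anaerobic chamber and return it to a normal incubator. Confirm apical oxygen below 1% within about 18 hours.

**Question 3. How will she know it worked?**

Evidence is thin and covers only a day or two of coculture, so she should pilot each donor through the whole exposure, alongside standard inserts and bacteria-free controls. She must image complete membranes, because dead-cell fractions miss detached cells. Using 1 µm beads at center and edge, she should find partly penetrable mucus around 100 µm thick, thinner centrally.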